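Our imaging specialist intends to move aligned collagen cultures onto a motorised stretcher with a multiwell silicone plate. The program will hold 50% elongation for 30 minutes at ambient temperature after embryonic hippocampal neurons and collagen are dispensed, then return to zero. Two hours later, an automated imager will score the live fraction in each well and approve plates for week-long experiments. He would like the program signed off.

Live scores at two hours do not establish that neurons will last. This elongation and delay leave most looking viable early and few alive on day 3, so the imager would approve failing plates. He should program the return for about five minutes after dispensing, confirming that short fibrils have formed in these wells. Releasing then aligns the matrix and preserves the cells. Sign-off should wait for that change, with approval moved to day 3 live/dead and metabolic measurements against unstretched gels that had only the five-minute delay.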